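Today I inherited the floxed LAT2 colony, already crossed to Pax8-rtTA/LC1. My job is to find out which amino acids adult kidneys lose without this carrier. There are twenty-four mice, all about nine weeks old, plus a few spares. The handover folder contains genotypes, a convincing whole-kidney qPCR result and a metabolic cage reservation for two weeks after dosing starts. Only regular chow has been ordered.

That reservation worries me. The qPCR says synthesis should be falling, but these cells aren't being shed, and most of the cortical protein could still be working at two weeks. I'll rebook urine collection for days 35–36, with a backup afterward.

Everyone gets 2 mg/mL doxycycline in 2% sucrose on days 0–10, then days 28–30. I'm borrowing that timing from thin evidence on LAT4, so my spares become pilots at two, four and five weeks.

I need separate cortex and medulla membrane blots, because pooling could hide a lagging cortex. My criterion is 1 − (normalized knockout/control signal) near 0.9, backed by B0AT1 co-staining. I'll apply it to the final kidneys too.

Chow alone could let spare capacity cover the defect. I'll order isocaloric 18% and 40% casein diets and start both by day 28. Cage habituation falls on days 32–34, with food for 16 hours from lights-off. I'll request the whole urinary panel, since cooperating transporters may be affected, and I won't take normal plasma as evidence of normal reabsorption.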